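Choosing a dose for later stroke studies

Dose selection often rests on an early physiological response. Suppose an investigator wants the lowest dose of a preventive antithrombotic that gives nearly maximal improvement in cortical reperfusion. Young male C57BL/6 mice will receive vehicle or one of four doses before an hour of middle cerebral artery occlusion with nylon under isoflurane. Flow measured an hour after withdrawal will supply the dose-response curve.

A useful curve needs room to rise. After bare nylon is removed, untreated cortex recovers roughly 85% of its original flow. All doses may then cluster together, suggesting either that the drug is inactive or that the smallest dose is sufficient.

A collagen-coated filament moves the starting point down to about one third of baseline. It is made by heat-blunting 6-0 nylon, dipping it repeatedly in a 1 mg/ml collagen suspension, and air-drying it, so that it carries about 5 µg. Infarcts roughly double in volume, and animal care must allow for this. Confirm that Doppler flow falls below 20%, withdraw at 60 minutes, and record throughout the next hour.

The resulting deficit is partly preventable: advance inhibition of the neutrophil protease cathepsin G improves reflow. Other drug classes need their own testing. Lingering thrombosis is a likely but unproven explanation, so attributing a response to clot prevention requires direct measurement of cerebral thrombi.

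Use coated filaments in every group and, if flow rises with dose, carry forward the lowest tolerated dose near the plateau.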